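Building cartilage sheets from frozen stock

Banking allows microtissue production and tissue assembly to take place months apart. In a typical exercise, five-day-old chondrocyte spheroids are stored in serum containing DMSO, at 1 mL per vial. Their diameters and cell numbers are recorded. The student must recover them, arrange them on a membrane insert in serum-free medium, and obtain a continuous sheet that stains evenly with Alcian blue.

Spheroids join at their surfaces, where abrupt transfer into serum-free medium can kill cells. The suspected cause is a sudden fall in oncotic pressure. Even with most cells alive, the sheet can stain weakly and retain glycosaminoglycan-poor seams.

Protein is therefore withdrawn only after DMSO. Using warm solutions, rinse each vial's contents, thawed at 37 °C, in 10 mL of DMSO-free medium containing 90% serum. Follow with five-minute soaks in 50% and 10% serum, then a serum-free wash and resuspension. As evidence remains limited, check the joints against directly diluted and never-frozen controls.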